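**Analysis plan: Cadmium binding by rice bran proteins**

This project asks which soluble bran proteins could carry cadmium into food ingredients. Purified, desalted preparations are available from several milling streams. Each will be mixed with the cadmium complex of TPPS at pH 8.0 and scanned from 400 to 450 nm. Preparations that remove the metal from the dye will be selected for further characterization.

Only spectra recorded with SDS, initially at 0.1%, will be scored. In plain buffer, proteins can hold the released dye and red-shift it enough to pass for the cadmium complex, hiding true binders. SDS counters this association.

A positive call will require increased absorbance at 414 nm and decreased absorbance at 432 nm against a matched protein-free blank. A negative will count only if adding EDTA to that same mixture produces the 414 nm peak. Because these proteins' tolerance of SDS is unknown, hits and consequential negatives will undergo detergent-free calorimetry.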